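A ligand lying backwards in its pocket usually gets a receptor model discarded. Yet I read that such a model can be the best for drug screening, possibly because its pocket suits other active compounds. Insisting on the textbook pose removes useful candidates before their performance is ever tested.

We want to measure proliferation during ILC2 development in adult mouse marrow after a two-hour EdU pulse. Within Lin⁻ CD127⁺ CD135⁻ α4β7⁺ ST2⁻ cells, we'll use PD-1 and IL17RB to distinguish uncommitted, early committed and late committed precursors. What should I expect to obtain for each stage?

All three stages must pass one test of resemblance to a classic progenitor, and a test like that penalises whichever group looks least classic. Our textbook pose is α4β7 expression. It happens to be high on uncommitted cells, to drop as IL17RB emerges, and to remain low as PD-1 disappears. I therefore expect a usable EdU fraction for the first stage, losses from the second, and hardly any events for the third. Those few survivors needn't divide at their stage's usual rate.

I'll remove the α4β7 gate and take Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ as the parent population, since IL18Rα is lost only after ST2 appears. Within it, I'll read EdU separately in PD-1⁺ IL17RB⁻ progenitors, double-positive early precursors and PD-1⁻ IL17RB⁺ late precursors.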